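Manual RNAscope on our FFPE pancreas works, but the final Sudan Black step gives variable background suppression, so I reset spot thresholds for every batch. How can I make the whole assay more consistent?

I'd replace Sudan Black with TrueBlack, still at the end. Sudan Black dissolves unevenly, precipitates and adds red and far-red fluorescence, so it's probably your main variable.

1. Compare both on adjacent sections first, checking that dim dots survive. After DAPI, apply freshly diluted TrueBlack (1:20 in 70% ethanol) for a timed 30 seconds, a few slides at once. Rinse three times in PBS without detergent, which strips the quencher.
2. If you keep Sudan Black, use one lot at 0.1% in 70% ethanol, stirred overnight and filtered just before use. Stain for 10 minutes in a covered jar, since evaporation causes deposits.
3. Standardize section thickness, section age, retrieval temperature, protease time and dye dilution. Record time to fixation where possible, because pancreatic RNA degrades quickly.
4. Include a reference block with positive control and dapB probes in every run.
5. Keep the mountant, exposures and delay before imaging constant.
6. Subtract local background, set each channel's threshold using controls from three runs, then lock it. Repeat batches whose controls drift, taking about 20% in reference counts as a starting limit.

If background still varies, image an empty channel to mask autofluorescent granules, or use spectral unmixing. With tyramide detection, you can also try photobleaching between AMP 3 and the first HRP (fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS, 30 minutes on a white lightbox, then thorough rinses). Check that control counts hold against unbleached sections. Keep that order, since bleaching before hybridization weakens signal and bleaching last can destroy dyes.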